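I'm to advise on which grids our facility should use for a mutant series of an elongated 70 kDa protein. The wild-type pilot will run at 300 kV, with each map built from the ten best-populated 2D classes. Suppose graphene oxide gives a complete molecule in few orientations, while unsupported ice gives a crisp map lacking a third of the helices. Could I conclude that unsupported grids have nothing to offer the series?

I would be judging a whole population by an average of its commonest members. Sorting noisy observations favours abundant kinds, while rare ones get absorbed or rejected, so a clean result says little about what else was there.

Here the ten classes would describe the partial molecules, probably damaged at the air–water interface. Intact ones could be sitting among the rejects, possibly in orientations that graphene oxide lacks. I might rule out the very grids needed to complete our maps.

Before advising, then, I'll look for an intact minority. I'll learn from the graphene oxide classes which density marks a whole molecule, restore the full unsupported stack, remove the big partial classes, and repeat 2D classification with more classes until no new complete views emerge. I won't rely on 3D classification, which separates them less accurately, though that evidence comes from one protein. If the views are complementary, I'll recommend using both grids and merging the intact particles. Otherwise I'll propose a 30–35° tilt trial, which costs signal but can help even at this size.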